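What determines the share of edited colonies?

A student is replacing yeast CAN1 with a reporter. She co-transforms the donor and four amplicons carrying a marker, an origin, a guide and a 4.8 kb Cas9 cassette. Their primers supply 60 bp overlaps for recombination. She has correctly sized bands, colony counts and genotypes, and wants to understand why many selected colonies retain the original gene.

Choosing the highest-fidelity enzyme and checking band size overlooks what recombination requires, which is intact ends. Losing one overlap removes 60/4800 of this cassette, about 1%, below routine gel resolution.

Selection requires only a circle containing marker and origin. Editing also requires Cas9 and guide. Therefore, approximately:

Edited fraction = fraction of colonies with complete plasmids × editing probability given a complete plasmid.

Missing overlaps lower the first factor and can outweigh rare point mutations.

A useful test must therefore depend on the terminal bases. Tailed primers bind further in and recreate them, whereas 20-nucleotide primers matching the outermost sequence need them already present. Re-amplify each purified, diluted fragment with these, including no-template and, where possible, assembled-plasmid controls. Failure beside a successful positive control suggests truncation. Success establishes only that some copies are intact.

Remake failures from original template with a different polymerase, even a less accurate one, and retest. Because truncation is inferred from sparse evidence, verify that edited colonies divided by total colonies increases. Sequence plasmids intended for reuse.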